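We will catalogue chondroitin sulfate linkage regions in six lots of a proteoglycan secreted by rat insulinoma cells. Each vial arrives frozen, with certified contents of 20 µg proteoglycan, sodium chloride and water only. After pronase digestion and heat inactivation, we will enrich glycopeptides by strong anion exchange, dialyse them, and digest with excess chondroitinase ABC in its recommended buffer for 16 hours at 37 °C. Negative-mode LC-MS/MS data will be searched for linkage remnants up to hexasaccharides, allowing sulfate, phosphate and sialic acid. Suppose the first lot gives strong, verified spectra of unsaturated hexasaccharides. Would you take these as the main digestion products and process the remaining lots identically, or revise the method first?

It helps to begin with what the enzyme normally leaves behind. Chondroitinase ABC removes the repeating disaccharides but stops short of the protein, usually leaving the four linkage sugars plus one disaccharide. Its cleavage creates a double bond in the terminal uronic acid. An unsaturated hexasaccharide on a peptide is therefore the expected end product.

Now consider what could mislead us in all six lots at once. A search that stops at six sugars cannot report longer remnants, so strong spectra alone do not prove complete digestion. For that blind spot to matter much, however, something would have to hold the enzyme back. Zinc can inhibit it, and insulin-producing cells are rich in zinc, but these vials are certified to contain only proteoglycan, salt and water. Pronase could destroy it, but is heat-inactivated and followed by a purification. The concentrated salt used for anion exchange elution could slow it, but dialysis removes that. With excess enzyme, the recommended buffer and 16 hours for so little substrate, there is no specific reason to expect a large hidden pool of longer chains.

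Next, ask whether the lots or their structures would be treated unevenly. Each vial has the same stated contents and amount, and any difference in starting salt disappears during cleanup. Enrichment happens while the long, negatively charged chains are still attached, so capture should depend little on small linkage modifications. Sulfate and phosphate are close in mass, but distinguishing them is part of verifying spectra and does not call for a different digestion. Shorter remnants and sialylated forms already fall within your search.

Take the unsaturated hexasaccharides as the main digestion products and process the other five lots identically. I am confident in that reading, because the result matches the enzyme's normal end point and nothing in this preparation is likely to stop it early.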